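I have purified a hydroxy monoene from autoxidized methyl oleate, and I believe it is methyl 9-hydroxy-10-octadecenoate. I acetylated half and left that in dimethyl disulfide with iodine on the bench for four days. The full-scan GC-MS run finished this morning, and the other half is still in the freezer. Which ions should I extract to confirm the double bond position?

The usual approach is to search for an adduct 94 mass units above the ester, but your acetate is allylic and mostly swaps acetate for methylthio while keeping a double bond. Even after four days, expect about 60% as two isomeric mono(methylthio) alkenes, and only a quarter as tris(methylthio) compounds.

Start with the thioethers at mass 342, which is 12 below your acetate. The groups flanking your allylic unit weigh 157 and 99. Adding 86 gives m/z 243 for one isomer and 185 for the other. Check successive scans, since they overlap. Then find the tris products, mass 436, using m/z 217 and 159.

One precursor gives both isomers, so these ions establish only a C9–C11 unit. Hydrogenate some frozen material over Adams' catalyst, acetylate it, and locate the oxygen by alpha cleavage. Oxygen at C9 means a 10,11 double bond.

Your free alcohol would give mainly the normal bis(methylthio) adduct in a day, but acetonitrile/HCl hydrolysis would leave mostly thioethers again. These proportions rest on few compounds, so check them in your own chromatogram.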